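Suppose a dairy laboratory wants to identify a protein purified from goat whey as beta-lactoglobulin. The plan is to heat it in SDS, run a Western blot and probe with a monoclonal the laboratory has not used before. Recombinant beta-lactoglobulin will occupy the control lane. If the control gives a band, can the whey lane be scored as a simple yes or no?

The control is recombinant, while the sample is a natural protein with disulfide bonds and its own processing history. To see why that matters, consider what produces a band. The target must be on the membrane, the reagents must work, and the antibody must recognize that preparation under the chosen conditions.

Only the second requirement carries over from the control lane. A blank whey lane could therefore mean either absent protein or unrecognized protein. The latter happens with Ara h 2 purified from roasted peanuts: monoclonal 1C4 misses it on blots unless it is reduced, although recombinant versions appear either way.

Whether this whey protein and antibody behave similarly isn't established, and reduction destroys some epitopes. It follows that the informative test varies reduction while holding the natural material constant.

Prepare equal amounts of the whey protein with and without dithiothreitol (DTT). Heat them identically, run them in separated lanes of one gel, and probe them on one membrane. A band only with DTT identifies the untreated result as a false negative. Score future batches under a condition that detects the whey protein itself.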